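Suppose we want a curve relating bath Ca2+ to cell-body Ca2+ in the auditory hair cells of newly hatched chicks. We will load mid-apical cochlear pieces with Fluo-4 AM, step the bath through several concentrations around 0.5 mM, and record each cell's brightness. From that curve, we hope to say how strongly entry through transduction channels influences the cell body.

Your curve depends on where you draw the box. Breaking tip links before loading roughly halves bundle and lower-soma fluorescence. Yet the speckled upper soma seems to stay bright, probably from trapped dye, so including it could flatten your curve. That impression rests only on example images and single-cell profiles, so check it. Load first, then image the same cells at non-saturating gain before and after 100 µM tubocurarine, alongside a sham. If both halves dim equally against the sham, use the whole soma. Otherwise, provided the lower half responds, build your curve from it.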